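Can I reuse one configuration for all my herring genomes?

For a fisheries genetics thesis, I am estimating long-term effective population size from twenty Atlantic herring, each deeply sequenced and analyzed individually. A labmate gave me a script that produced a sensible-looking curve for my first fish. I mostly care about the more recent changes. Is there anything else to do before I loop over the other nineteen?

Yes. Assuming the script runs PSMC, a time pattern that suits one fish may give another a false recent peak. This holds even if your labmate already split the first interval to suppress such peaks, since splitting can cause them too.

Add an inner loop over these `-p` values and leave the remaining flags untouched:

- `"4+25*2+4+6"`
- `"2+2+25*2+4+6"`
- `"1+1+1+1+25*2+4+6"`

You need the unsplit top entry even when the other two agree, as they could both be wrong.

Plot the trio for each herring and keep the one where single intervals stick out least above their neighbors. Different fish can have different winners. If none has a spike, use the top entry, and if a spike survives all three, mark that stretch as unresolved. A hill several intervals wide is no reason to reject a run.

Bootstrap the winners, document your choices and put the other curves in an appendix. Before saying two fish differ, compare them under identical settings. Tidy curves can still mislead, so cross-check with SMC++ and disregard PSMC's last thousand or so generations.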